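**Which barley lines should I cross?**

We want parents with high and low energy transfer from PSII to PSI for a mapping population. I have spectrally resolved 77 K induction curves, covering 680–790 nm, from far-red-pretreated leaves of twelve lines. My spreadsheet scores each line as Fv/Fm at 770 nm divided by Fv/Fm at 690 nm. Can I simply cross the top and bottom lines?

**Best answer:** Rescore first, or you may select for stray PSII light. Its emission declines more slowly than PSI's, inflating scores at 770 nm, possibly unequally between lines.

Plot each line's R = Fv/Fm across 730–780 nm and take the minimum, usually near 750 nm. Using your Fm spectrum, fit the whole curve to R = RI + (R690 − RI)γ, where γ = (a + bλ)/Fm is the PSII share and a, b and RI are free. Rank by (R/R690 − γ)/(1 − γ) at the minimum. Since γ is only fitted, check that your parents stay apart for values from 0 to 0.20.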